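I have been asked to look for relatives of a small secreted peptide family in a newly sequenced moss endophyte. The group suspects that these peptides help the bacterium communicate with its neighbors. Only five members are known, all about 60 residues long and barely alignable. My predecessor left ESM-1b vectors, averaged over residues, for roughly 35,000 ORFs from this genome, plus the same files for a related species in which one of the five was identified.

My first decision matters most: I will rank on Manhattan distance between unscaled vectors. For each query q and ORF x, I sum |qᵢ − xᵢ| over all dimensions and put the lowest totals first. I need to check that the saved vectors were not scaled to length one, and regenerate them if they were. On unit vectors, even Euclidean distance, otherwise a good substitute, just repeats cosine.

I would normally reach for cosine, but with this many competitors it can leave a true relative off all five shortlists. Discarding vector length might be the reason, though that is unproven. Either way, five empty lists would not show that the family is missing.

This advice comes from microcins, and other groups have had mixed outcomes, so I should see whether it transfers. I will query the related species' entire ORF set with the other four peptides, compare the metrics, and keep one that brings the known member into the top five. Then I can search the endophyte and examine ORFs that keep appearing first or second, well clear of the rest.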